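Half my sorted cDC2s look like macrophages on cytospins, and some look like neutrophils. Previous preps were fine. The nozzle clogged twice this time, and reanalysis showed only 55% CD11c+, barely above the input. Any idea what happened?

Most likely the clogs shifted the droplet breakoff and left the drop delay wrong. The sorter then deflects drops next to the ones you wanted, giving you a roughly random sample of the input. That would explain both the purity and the cytospins.

In order of likelihood, I'd check these:

- A wrong drop delay usually leaves far fewer cells in the tube than the sorter counted. Ask whether it was recalibrated after each clog. The fix is to clean the nozzle, let the stream stabilize and rerun the delay beads.
- An unstable stream may have sprayed unsorted cells into the tube. Look for excess collection volume or wet deflection plates. Dry the plates with the voltage off and realign the side streams.
- Gate drift or doublets could contribute, though they would rarely bring purity down to input. Plot CD11c and scatter against time and compare your gates with a good run.

The quickest test is to put the reanalysis file through your original gates. If clearly negative populations appear in roughly their input proportions, the failure was mechanical. Contaminants hugging the gate edges point to gating.

Next time, filter through 35 to 40 µm mesh just before loading, and run 5 to 10 million cells/ml in buffer with 2% serum and 2 mM EDTA, using a 100 µm nozzle. If the prep is stringy, treat it with DNase I first, in medium without EDTA, since the enzyme needs divalent cations. Change the collection tube after any clog and reanalyze a few hundred freshly sorted cells before resuming, so one blockage can't spoil everything.

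I wouldn't use this prep for functional or expression data. If you still have viable cells, you can sort them again in purity mode, accepting substantial losses. Otherwise, repeat with your usual protocol.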